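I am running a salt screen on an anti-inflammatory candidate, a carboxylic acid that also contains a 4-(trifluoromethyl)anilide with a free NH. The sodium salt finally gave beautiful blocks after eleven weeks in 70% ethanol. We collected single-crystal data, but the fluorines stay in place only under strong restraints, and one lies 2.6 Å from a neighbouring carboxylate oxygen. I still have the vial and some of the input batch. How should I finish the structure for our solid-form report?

First establish whether the blocks are still your candidate. That short contact could be a hydrogen bond between two oxygens. Aryl CF₃ para to NH can convert to carboxylic acid during long crystallisations from aqueous ethanol. This is known for a urea carboxylate salt, but how readily an anilide follows is uncertain. Attractive crystals prove nothing, and further restraints could simply hide ten electrons that are not there.

1. Submit the mother liquor, rinsed blocks and input batch as separate samples for accurate-mass negative electrospray, since the solid and solution may differ. A singly charged ion 23.998 below the parent points to COOH replacing CF₃. Add fluorine NMR if you can, watching for disappearance of the peak at roughly −60 ppm.

2. Meanwhile, remove the terminal atoms and calculate a difference map from the refined remainder. A flat, two-pronged group with an angle near 123° is carboxyl. Three lobes at 1.33 Å with angles near 106°, or a continuous ring, support CF₃. The 1.49 Å bond to the aromatic ring fits both.

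3. If it is carboxyl, assign two oxygens without restraints. Distances around 1.21 and 1.31 Å mean acid, and two around 1.25 Å mean carboxylate. Locate the hydrogen from the density, those distances and O···O separations of 2.5–2.7 Å, starting with your short contact. Count the sodium ions again and correct the formula, as the acid released can alter protonation.

4. Model two restrained CF₃ rotamers only with evidence for fluorine. Reserve a mixed model for blocks shown to hold both compounds.

5. Accept the result when residual density is flat, displacement parameters are plausible, and both charge and mass agree.

A converted molecule belongs in the report as a degradation product and cannot count as a form of your candidate. In that event, repeat the crystallisation rapidly with fresh material and dry solvent, and reanalyse stored solutions of close analogues before any solubility measurements.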